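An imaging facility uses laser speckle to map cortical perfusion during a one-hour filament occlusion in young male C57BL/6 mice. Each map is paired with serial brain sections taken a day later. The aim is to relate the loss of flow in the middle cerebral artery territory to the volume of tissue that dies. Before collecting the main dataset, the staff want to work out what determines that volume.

Measured volume is the sum of two terms: the middle cerebral infarct and any posterior cerebral infarct. Flow measured over the middle cerebral territory reports only on the first, so surgery must minimize the second.

The posterior cerebral artery can receive basilar or carotid blood. Roughly one C57BL/6 mouse in two lacks the basilar link. Customary common carotid closure removes the remaining source, so hippocampus and thalamus may die and total volume roughly doubles. It follows that the common and internal carotids must stay open, with the filament introduced through the external carotid stump.

That blood must also enter the posterior artery. A long coating can seal its origin, so the coating should measure about 1.5 mm.

Finally, the first term needs consistently deep ischemia. With the carotid open, pterygopalatine collateral flow undermines this. That artery must therefore be tied during occlusion and released afterward.

The reasoning has limited experimental backing, and laboratories disagree about the outcome. Test it locally by confirming a steep perfusion drop and examining the posterior sections for infarcts.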